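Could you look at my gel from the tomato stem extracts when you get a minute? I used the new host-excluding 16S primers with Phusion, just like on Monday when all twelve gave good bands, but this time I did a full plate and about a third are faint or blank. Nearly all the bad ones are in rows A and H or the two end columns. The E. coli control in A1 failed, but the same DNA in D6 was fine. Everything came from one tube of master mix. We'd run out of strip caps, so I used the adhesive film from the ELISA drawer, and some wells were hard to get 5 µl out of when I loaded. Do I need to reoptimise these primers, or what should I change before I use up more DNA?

From your description, this is almost certainly evaporation under the ELISA film, so I wouldn't reoptimise the primers. That film generally isn't made for cycling temperatures, and seals tend to leak at the edges first. The low volumes fit, as does the same control failing in A1 but working in D6.

Use strip caps or PCR-rated film. Press film down firmly with an applicator, especially around the perimeter, then spin the plate briefly. Check that the heated lid is at about 105°C and makes firm contact, using a compression pad if your cycler calls for one.

Before spending more tomato DNA, run the E. coli control in the four corners and two central wells, with the same volume of water in the other edge wells. If the volumes hold and all six amplify, go ahead. If the edges still dry out, look for a warped plate or poor lid pressure, and use another cycler or just the inner 60 wells. Corners that stay full but fail would point to uneven block temperature.

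Repeat the faint and blank samples, plus any that lost noticeable volume even if they gave a band, since concentrating the reaction can change what amplifies. Interior wells with normal volumes and good bands can be kept, provided your negative control is clean.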